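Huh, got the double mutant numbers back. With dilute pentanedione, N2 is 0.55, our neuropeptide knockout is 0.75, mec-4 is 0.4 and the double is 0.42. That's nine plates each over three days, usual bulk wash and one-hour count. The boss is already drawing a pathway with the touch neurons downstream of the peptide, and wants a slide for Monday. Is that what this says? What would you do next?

Not yet. The double resembles mec-4, which fits that pathway, but washed mec-4 worms can clump for about 15 minutes while the odor fades. That late start, plus their lethargy, could cap both strains near 0.4 whatever the peptide does. Washing may also arouse the strains differently.

First, check your counts for worms left near the origin, and recalculate using only those reaching either spot, though this cannot correct a late start. Then rerun all four genotypes, watching for clumps. Give every plate 15 minutes to disperse, add odor, add azide 5 minutes later, and count at 30, 60 and just over 120 minutes. Run your usual wash protocol, gentle transfer, a stronger odor and a speed measurement alongside. If mec-4 and the double catch up, suspect clumping or movement. A persistent deficit with equal starts and comparable speeds would justify touch neuron rescue.

For Monday, show individual plates by day, titled "The peptide knockout enhances chemotaxis; mec-4 dependence awaits a clumping control," with the pathway marked as a hypothesis.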